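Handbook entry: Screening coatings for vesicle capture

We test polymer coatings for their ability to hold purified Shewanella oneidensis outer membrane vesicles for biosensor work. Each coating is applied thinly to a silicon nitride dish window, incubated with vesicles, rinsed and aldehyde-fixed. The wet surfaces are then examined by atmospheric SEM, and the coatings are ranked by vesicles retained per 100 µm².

The usual preparation, enhanced cationic Nanogold, shows whole bacteria well but can leave vesicles too faint to count, making a good coating look empty. Follow it with a membrane counterstain. Use a fume hood and wash with distilled water between reagents.

1. Label surfaces with 6 µM Nanogold for 20 minutes, then enhance for 10.
2. Rinse in 0.15 M cacodylate with 2 mM calcium chloride, pH 7.4. Stain the lipid for 20 minutes with 2% osmium tetroxide and 1.5% potassium ferricyanide in this buffer.
3. Create anchors for further osmium with filtered 1% thiocarbohydrazide for 20 minutes.
4. Load those anchors with 2% aqueous osmium tetroxide for 30 minutes.
5. Deepen contrast with 2% uranyl acetate overnight at 4 °C, then 0.4% lead citrate for 2 minutes.
6. Image at 30 kV in 10 mg/mL glucose, which scavenges radicals.

Performance on coatings is unestablished, so compare vesicle-loaded windows with and without counterstain. Also stain each coating without vesicles, since precipitates could inflate its score.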